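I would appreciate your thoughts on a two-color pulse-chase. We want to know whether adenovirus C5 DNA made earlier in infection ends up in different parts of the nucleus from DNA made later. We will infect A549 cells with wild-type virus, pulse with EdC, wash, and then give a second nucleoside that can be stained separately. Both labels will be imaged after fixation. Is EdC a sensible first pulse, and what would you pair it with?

EdC is a good first pulse. It fails to label adenoviral DNA in HEK293 and HER911 cells, but you are using A549, where it works. Give 2.5 µM EdC during replication, wash it out, and follow with 50 µM 5-vinyl-2′-deoxyuridine (VdU). After fixing and permeabilizing, detect EdC by copper click with a far-red azide, and detect VdU with the acridine orange–tetrazine AO-6MT. These are separate reactions, so each pulse gets its own color. Include single-label and no-label coverslips, and proceed with EdC as you intended.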